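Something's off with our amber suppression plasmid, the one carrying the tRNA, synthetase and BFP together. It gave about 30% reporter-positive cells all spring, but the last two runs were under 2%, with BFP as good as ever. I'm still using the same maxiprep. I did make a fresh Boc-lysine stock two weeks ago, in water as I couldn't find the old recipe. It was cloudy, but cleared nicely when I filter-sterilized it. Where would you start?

I'd start with the Boc-lysine stock. It dissolves poorly in plain water at stock concentrations, so the cloudiness was probably undissolved amino acid, which your filter removed. The same maxiprep and unchanged BFP argue against a plasmid or transfection problem.

Remake it at 100 mM (24.6 mg/mL) in 0.1 to 0.2 M NaOH. Vortex until it is completely clear before filtering, adding a little 1 M NaOH if needed, and freeze aliquots at -20 °C. Check that the bottle is N-epsilon-Boc-L-lysine, since the alpha-protected isomer is easy to grab by mistake.

Use it at 1 mM, or your spring concentration if that differed. Dilute it into medium before it reaches the cells, and if the medium turns pinker, neutralize with HCl equivalent to the NaOH added. Don't neutralize the concentrated stock, as it may precipitate.

To confirm, split one transfection between no amino acid, the suspect stock and the new stock, then read the reporter among BFP-positive cells at your usual time. I'd expect only the new stock to restore your spring result. If it doesn't, try another lot of powder and check the reporter with a no-stop control, thawing an earlier vial if it's a stable line.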